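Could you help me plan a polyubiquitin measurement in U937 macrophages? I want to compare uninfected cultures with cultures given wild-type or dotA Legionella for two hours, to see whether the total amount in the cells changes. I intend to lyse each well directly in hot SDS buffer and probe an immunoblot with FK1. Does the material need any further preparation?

Whole lysates suit your question. Cytosolic polyubiquitin staining is a concern when imaging vacuoles, where one lab reports that it hides rings in U937 cells and others see them clearly. Anyone counting rings should therefore check wild-type and dotA controls first. Your blot measures the total, which includes the cytosolic pool, so isolating vacuoles would discard material you need.

Load equal protein, keep detection within its linear range, and normalize each polyubiquitin smear to a total-protein stain. Compare the three conditions across independent replicates, using the lysates unfractionated.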